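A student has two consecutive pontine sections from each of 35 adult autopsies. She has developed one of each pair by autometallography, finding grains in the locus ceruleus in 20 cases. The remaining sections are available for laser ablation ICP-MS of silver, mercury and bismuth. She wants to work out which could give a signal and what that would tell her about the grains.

Let R be reactive inorganic metal and U all other forms. Grains appear when R exceeds a tiny threshold, s. Maps turn positive when R + U exceeds a larger threshold, L.

Absent grains leave U unconstrained, and blank maps still permit s < R < L. Hence she must map all 35. Provisionally, half or more of her negatives should show metal, mainly silver, which she can check by counting.

Likewise, mapped silver could be entirely U while mercury seeds the grains. She should therefore remove silver with potassium cyanide, observing safety procedures, and restain. Only grain loss supports silver.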